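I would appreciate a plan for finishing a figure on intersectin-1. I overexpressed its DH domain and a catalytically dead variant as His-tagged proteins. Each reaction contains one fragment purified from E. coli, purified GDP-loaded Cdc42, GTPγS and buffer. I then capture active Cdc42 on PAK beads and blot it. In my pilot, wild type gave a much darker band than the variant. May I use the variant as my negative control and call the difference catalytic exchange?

You may. The time to distrust a dead DH domain is when it is overexpressed in cells where active myosin II holds Dbl-family exchange factors inactive. The fragment can compete for myosin and raise Cdc42-GTP, apparently by liberating those factors. Your reactions are assembled from purified proteins, so they contain neither myosin nor another exchange factor to liberate. The standard assay will answer your question.

1. Measure both fragment concentrations and inspect them on a stained gel, so that you compare equal amounts of intact protein.

2. Prepare wild-type, variant and buffer-only reactions from one batch of Cdc42. Keep magnesium, GTPγS and temperature identical. The buffer reaction measures spontaneous exchange.

3. Prepare fully GDP-loaded and fully GTPγS-loaded Cdc42 as lower and upper standards.

4. Start the reactions and take several early samples, adjusting the timing until you capture the initial rise. A late endpoint understates the difference because spontaneous exchange catches up.

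5. Transfer each sample into ice-cold, magnesium-rich buffer and immediately add excess PAK beads. Keep binding and washing times the same throughout.

6. Blot bound and input Cdc42 within the linear detection range, and calculate R as bound divided by input. The active fraction is (R − R for the GDP standard) / (R for the GTPγS standard − R for the GDP standard).

7. Plot that fraction against time and fit the initial slopes. Subtract the variant's slope from the wild-type slope to estimate catalyzed exchange. A fully dead variant should track buffer alone.

8. Repeat with independent protein preparations and report the spread.

A reproducibly faster wild-type reaction supports direct catalysis. Should you later move these constructs into cells, compare both with a tag-only control, since the myosin effect has not appeared consistently across labs and needs checking in each system.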